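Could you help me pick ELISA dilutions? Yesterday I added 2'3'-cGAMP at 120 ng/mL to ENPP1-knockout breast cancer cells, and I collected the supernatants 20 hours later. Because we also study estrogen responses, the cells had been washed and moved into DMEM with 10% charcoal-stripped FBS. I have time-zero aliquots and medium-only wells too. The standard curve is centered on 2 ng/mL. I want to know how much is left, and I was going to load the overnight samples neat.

Dilute them 1:60, because most of that 120 ng/mL should still be there. Ordinary FBS destroys cGAMP through soluble ENPP1, but charcoal-stripped FBS can lack this activity, even though stripping is aimed at small molecules. Your knockout cells supply no ENPP1 either, so neat samples would probably exceed the curve.

Use the same dilution, 120 divided by 2, for the time-zero and medium-only samples. Then divide each final concentration by its starting value. The evidence comes from one commercial serum, so confirm that medium-only recovery is nearly complete with your lot.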